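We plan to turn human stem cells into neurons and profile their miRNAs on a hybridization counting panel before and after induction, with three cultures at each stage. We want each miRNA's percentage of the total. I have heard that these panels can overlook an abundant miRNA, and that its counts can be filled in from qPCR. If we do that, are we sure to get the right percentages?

No. The repair is workable, but it is approximate and has not been shown to beat alternatives. It is still worth doing, because omitting a miRNA that makes up four-fifths of the pool inflates every other share fivefold. qPCR suggests a gap about that large for miR-124 on the nCounter human v1 kit, in one iPS line early in Neurogenin induction. The cause is unknown, so check your own system.

Save RNA from every culture. Run qPCR for miRNAs you expect biologically but find absent or near background, since retesting top counts cannot expose an omission. Include controls without reverse transcriptase and at least two anchors, meaning miRNAs that both platforms detect well.

Normalize counts to the positive controls and confirm that fold changes agree between platforms. For each sample, calculate anchor counts × 2^(anchor Cq − target Cq), average across anchors, and recompute the shares. Report the range between anchors.

Unequal assay responses could push the answer either way. Since you want percentages, calibrate target and anchors against synthetic RNA standards, and publish the inserted value as a qPCR-derived estimate.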